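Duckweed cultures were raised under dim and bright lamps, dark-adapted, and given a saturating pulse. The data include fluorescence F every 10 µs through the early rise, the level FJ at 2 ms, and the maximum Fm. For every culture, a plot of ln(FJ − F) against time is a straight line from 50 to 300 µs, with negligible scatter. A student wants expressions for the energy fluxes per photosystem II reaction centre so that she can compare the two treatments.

Fluorescence rises because trapped excitation closes reaction centres. Turning its slope into a trapping rate requires knowing whether closed centres pass excitation to open neighbours. If they do, the rise starts sigmoidally and the slope understates trapping by a factor of 1 + C, where C measures curvature. Growth light can change C and so distort comparisons like this one.

1. Start from independent centres. They close at a rate proportional to the fraction still open, so the gap FJ − F shrinks exponentially.

2. Write F50, F100 and F300 for the readings at those times in microseconds. The first 50 µs after F50 is one fifth of the interval to F300, so the expected fractional rise at 100 µs is WE = 1 − [(FJ − F300)/(FJ − F50)]^(1/5).

3. The actual fractional rise is W = (F100 − F50)/(FJ − F50). Any shortfall gives C = (WE − W)/[VJ × W × (1 − WE)], with VJ = (FJ − F50)/(Fm − F50).

4. The duckweed plots are straight on a logarithmic scale, which means that the gap does shrink exponentially. Hence W equals WE and C is zero under both lamps. The ordinary JIP-test applies as it stands.

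5. Express the initial slope per millisecond, relative to total variable fluorescence. The interval lasts 0.25 ms, so M0 = 4(F300 − F50)/(Fm − F50).

6. The test treats the rise to J as a single closure of the centres. Dividing by its relative height gives trapping per centre, TR/RC = M0/VJ.

7. The fraction of absorbed energy that is trapped is φ = 1 − F50/Fm, so absorption is ABS/RC = (TR/RC)/φ.

8. A fraction 1 − VJ of trapped excitations drives electrons onward, so ET/RC = (TR/RC)(1 − VJ).

9. Whatever is absorbed without being trapped is dissipated, so DI/RC = ABS/RC − TR/RC.

The student should calculate these four standard fluxes for each culture and compare the treatments directly.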